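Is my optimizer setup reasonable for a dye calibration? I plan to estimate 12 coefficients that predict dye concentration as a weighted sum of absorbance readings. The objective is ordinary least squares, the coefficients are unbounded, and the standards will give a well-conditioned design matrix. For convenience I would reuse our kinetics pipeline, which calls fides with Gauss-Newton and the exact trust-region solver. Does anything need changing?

Your setup is fine. The choice of solver becomes a concern in bounded, poorly identifiable biochemical ODE models with tens of parameters. There, fides with Gauss-Newton or SR1 usually gets more successful starts per gradient evaluation from a two-dimensional step in the gradient–Newton plane. Different labs get different rankings, so that is worth checking from matched starts when you return to kinetics.

Your predictions, however, are linear in the coefficients. For the objective ½‖Xβ − y‖², the Gauss-Newton matrix XᵀX is the true Hessian everywhere, and the optimizer's quadratic model is the objective itself. With no bounds to alter the step, the exact solver finds the lowest point within the current radius, and no step confined to a plane can go lower.

Good conditioning also gives you a unique, numerically stable minimum, which the solver reaches as soon as it lies inside the radius. You need neither multiple starts nor a contest between solvers. Leave the exact solver selected, run it once, and use the resulting coefficients for your calibration.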